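Dear student,

Fluorescent tags are meant to show where proteins sit on a bacterial spore. When a plasmid supplies the tag, almost every spore may inherit its drug resistance, yet many never light up, possibly because copy numbers are uneven. Carrying the instructions is several steps short of displaying the product.

Next-day viability stains are meant to show whether stem cells have survived freezing in a gel. Cells can pass handsomely and then stall or die over the following days, probably because rapid cooling leaves damage that emerges slowly. Both checks award success with hurdles still ahead. Now consider your project.

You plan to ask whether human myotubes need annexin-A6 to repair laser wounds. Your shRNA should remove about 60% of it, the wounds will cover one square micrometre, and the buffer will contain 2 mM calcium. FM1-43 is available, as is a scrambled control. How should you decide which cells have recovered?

A few minutes of dye imaging would also stop short of the last hurdle. Modest uptake is your drug resistance or next-day stain, and trusting it could make annexin-A6 seem less necessary than it is. Indeed, about half the traces can defy classification, probably because some cells keep more protein than others. This isn't everyone's experience, so see whether it holds in your hands.

As with the thawed cells, wait and look again, though here for just an hour. Add the shRNA about eight hours into differentiation if depleted myoblasts won't fuse. Photograph and number cells on gridded dishes, wound them, and return to mark each attached or missing. Make sure unwounded neighbours remain in both groups. Then compare the fractions lost, keeping every vanished cell in the count, whatever its trace looked like.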